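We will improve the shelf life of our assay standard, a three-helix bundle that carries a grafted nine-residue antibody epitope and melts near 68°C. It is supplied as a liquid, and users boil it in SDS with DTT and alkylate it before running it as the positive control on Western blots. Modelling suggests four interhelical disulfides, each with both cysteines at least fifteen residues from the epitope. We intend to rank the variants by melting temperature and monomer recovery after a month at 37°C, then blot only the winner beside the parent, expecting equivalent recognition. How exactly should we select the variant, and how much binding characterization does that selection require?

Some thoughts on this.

The main question is whether stabilizing the bundle could change what the antibody sees. A disulfide can lock a grafted epitope into a poorly recognized conformation, even from a distance, so the most stable variant could be the worst binder in a native assay. Here, however, the standard is boiled in SDS, reduced and alkylated before use. The engineered bond is broken and its cysteines capped, leaving variant and parent as nearly identical chains with the same nine-residue epitope. Any refolding on the membrane would happen without the crosslink.

The remaining differences are the two substitutions and their alkyl groups. At fifteen or more residues away, they are unlikely to contribute directly to a linear epitope. They could slightly alter migration or transfer, but the planned comparison with the parent would reveal that. Incomplete reduction is also a small risk for an engineered disulfide in a small protein boiled with fresh DTT.

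Storage is where the variants should really differ. Added cysteines can form intermolecular bonds, and a higher melting temperature does not guarantee resistance to aggregation, clipping or chemical damage. The month at 37°C addresses these more directly, although it only approximates ageing in the cold. Monomer recovery should therefore carry more weight than melting temperature, with both measured without reductant and at matched concentrations in the supply buffer.

The plan is very likely sound as it stands. Choose the variant with the highest monomer recovery relative to its own starting amount, provided it beats the parent, and break close ties by melting temperature. Then blot fresh and aged winner beside the parent, using the customers' preparation and a short dilution series at equal loads so that saturation cannot conceal a difference. Equivalent recognition is the expected result, and that single blot is enough binding characterization. Affinity measurements and screening of all four variants are unnecessary.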